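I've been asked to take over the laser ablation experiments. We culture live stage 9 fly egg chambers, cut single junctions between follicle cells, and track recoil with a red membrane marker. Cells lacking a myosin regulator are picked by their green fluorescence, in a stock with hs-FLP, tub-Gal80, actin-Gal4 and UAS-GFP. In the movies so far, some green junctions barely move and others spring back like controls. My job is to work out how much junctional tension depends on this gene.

Follicle cells in this stock can be green without being mutant once a chamber reaches stage 6, probably because Gal80 no longer holds back all the Gal4. At stage 9, then, some fast junctions may belong to ordinary cells. If a third of our targets were wrong, averaging would hide about a third of the effect, however many cuts I added.

My first job is getting trustworthy genotypes. I'll confirm the stage of each movie and mark the late ones as unresolved, whatever the patch size. I can use this stock before stage 6, but stage 9 needs clones identified by absence of ubiquitin-driven nuclear GFP.

That brings its own trap, since an injured patch can lose GFP and still look well. Missing polarity staining afterwards wouldn't prove anything, because injury removes that too. As these chambers must stay alive, I'll free them gently with needles in the imaging dish and avoid pipetting. Before cutting, I want a twin spot that isn't just bright polar or stalk cells. Leftover GFP or faded nurse cells underneath will make me suspicious. I'll also stain DNA and discard patches showing condensation with diffuse nuclear signal. That filter's sensitivity is unknown, so I'll put ovaries incapable of making clones through the same handling.

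How bad are the old movies? Support for the leak is only anecdotal, so I'll image matched flies lacking FLP at each stage, keeping temperature, preparation and settings constant. Skipping heat shock wouldn't exclude spontaneous clones. Their green fraction L and our stage-matched experimental fraction G give a mutant fraction of about m = (G − L)/(1 − L), and contamination f = 1 − m/G. This supposes that all mutants glow and both groups leak alike. Picking only bright cells would need validating against independently identified mutants.

Last, I'll compare how often junctions recoil normally under each marking scheme at stage 9. If fast recoil disappears from verified clones, I'll suspect the old labels. If it survives, I'll consider compensation or lingering protein.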